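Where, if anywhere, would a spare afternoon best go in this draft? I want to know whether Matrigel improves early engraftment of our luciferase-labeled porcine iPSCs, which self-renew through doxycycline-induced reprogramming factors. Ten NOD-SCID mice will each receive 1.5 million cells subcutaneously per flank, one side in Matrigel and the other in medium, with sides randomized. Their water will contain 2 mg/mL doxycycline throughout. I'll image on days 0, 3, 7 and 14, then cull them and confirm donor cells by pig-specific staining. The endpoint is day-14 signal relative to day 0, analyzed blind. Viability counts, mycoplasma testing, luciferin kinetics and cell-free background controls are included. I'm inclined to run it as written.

Cells that depend on induced reprogramming factors could differentiate or die once they leave doxycycline-containing culture, which would undermine both arms. Your mice receive 2 mg/mL throughout, a conventional dose for inducing such transgenes, so that dependence is provided for. Drinking will vary between animals, but both grafts in a mouse share the same systemic exposure. The pairing likewise balances residual NOD-SCID immunity and differences in luciferin dosing, while randomizing sides handles any consistent left-right bias.

The main measurement risk is that Matrigel changes how quickly luciferin reaches the cells, particularly on day 0, which supplies your denominator. The luciferin kinetics already included address that timing, and the cell-free controls cover background from the material. Days 3 and 7 will also help show whether a difference develops progressively or reflects an odd baseline. Matrigel may retain cells at the site as well as support their survival and growth, but all of those contribute to early engraftment, so you don't need to separate them to answer your question.

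Fourteen days would be short for judging teratoma formation or developmental potential, but you are claiming neither. Luciferase signal requires living, metabolically active cells, and pig-specific staining will independently establish that donor cells are present, including where a weak signal might otherwise suggest complete loss. Viability counts and mycoplasma testing cover the obvious ways a poor preparation could spoil the comparison. Opposite flanks are normally far enough apart to measure separately, and a local Matrigel plug is unlikely to influence the other graft appreciably. Ten pairs could miss a modest benefit, although they are a reasonable number for finding an effect large enough to guide how you inject these cells.

None of these concerns leaves a gap that an afternoon of extra work would usefully close. The comparison is within each animal, the endpoint is fixed in advance and analyzed blind, and the measurements match the scope of the question. Keep the afternoon and run the study as written.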